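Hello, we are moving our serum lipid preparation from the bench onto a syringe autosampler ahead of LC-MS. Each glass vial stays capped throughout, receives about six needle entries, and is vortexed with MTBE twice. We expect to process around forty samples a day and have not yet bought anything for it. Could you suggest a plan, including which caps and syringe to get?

The customary choice is PTFE/silicone septa, but six entries can break the facing and let swirling MTBE extract the silicone, producing intense polysiloxane peaks.

Buy plain PTFE discs with no backing instead, and expect those peaks to be around a hundred times smaller. Fit a conical, side-port needle (point style 5), as blunt ones can core PTFE. Although the discs never reseal, they work if you keep vials near 4°C and process them promptly. The gain may vary between setups, so confirm it with blanks that undergo all six entries and both mixes.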